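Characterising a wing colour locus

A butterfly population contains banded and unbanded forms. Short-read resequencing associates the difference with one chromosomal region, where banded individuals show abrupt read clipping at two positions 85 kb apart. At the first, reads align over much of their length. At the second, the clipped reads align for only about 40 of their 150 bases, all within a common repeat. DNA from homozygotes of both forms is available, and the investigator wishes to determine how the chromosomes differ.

The telling detail is that the second cluster rests on just 40 bases of repeated sequence. Such a match says little about where a read originated. When banded butterflies possess a segment missing from the assembly, its reads may be assigned to any similar repeat copy. The clipping is abrupt because the similarity ends abruptly, and it tracks wing pattern because only banded animals supply those reads. Simply joining the positions could therefore greatly exaggerate the variant.

Location must be established physically. Each position is amplified from both kinds of homozygote, using primers in reliable flanking sequence and conditions that permit very long products. Long reads of the amplicons show which position is altered and which, if either, matches the assembly.

The recovered allele is then corrected with short reads and placed in the assembly according to its flanks, and all samples are realigned. Loss of both clusters, including one at an unedited position, supports a single variant. Residual clusters call for checking the consensus and seeking another variant.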